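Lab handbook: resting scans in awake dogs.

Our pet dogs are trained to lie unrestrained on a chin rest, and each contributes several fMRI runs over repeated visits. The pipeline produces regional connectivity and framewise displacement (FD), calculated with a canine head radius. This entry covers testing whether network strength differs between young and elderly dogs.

Above all, adjust for several dimensions of movement, because a dog that startles twice can share its mean FD with one that trembles throughout.

1. Capture size and spikiness with each trace's mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale.
2. Capture timing with three Hurst estimates (MATLAB's wfbmesti) and two maximal overlap wavelet measures: variance at 0.01–0.08 Hz over total variance, and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).
3. Average each dog's runs, since short scans give noisy timing measures. Standardize across dogs and compute principal components to condense overlapping features.
4. Regress about five from connectivity. Add more while permutation-tested partial least squares predicts the residuals from the features, because that signals leftover motion.
5. Check loadings across split halves, since this procedure comes from human scans and may transfer imperfectly.
6. Test age group against features and components, and report its connectivity effect under both mean FD and component adjustment, because real aging variance may be removed. Breathing and global signal differences remain possible explanations.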